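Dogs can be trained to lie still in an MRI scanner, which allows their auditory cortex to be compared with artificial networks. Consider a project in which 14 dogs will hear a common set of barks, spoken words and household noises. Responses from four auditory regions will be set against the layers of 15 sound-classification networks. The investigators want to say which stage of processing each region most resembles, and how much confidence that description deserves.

Resampling the dogs measures sampling noise but cannot expose dependence on the similarity metric. In human auditory fMRI, regression and representational similarity analysis (RSA) each yield group-level layer assignments that replicate closely for the same sounds, yet the two sets agree only weakly. How large the gap is in dogs isn't established, so both metrics should be run.

For regression, find each voxel's best layer by noise-corrected explained variance from cross-validated ridge fits, and take the regional median. For RSA, z-score units and voxels, calculate one minus the Pearson correlation for each pair of sounds, and select the layer whose dissimilarities have the highest Spearman correlation with the region's. Scale depths from 0 to 1 and average over dogs.

Across the 60 network-region pairs, correlate depths between two halves of the sample under each metric, and then between metrics. A between-metric value well below both reliabilities marks the assignments as method-dependent. Test regional differences under each metric, paired within network, and describe the canine cortex using the differences that hold both times.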